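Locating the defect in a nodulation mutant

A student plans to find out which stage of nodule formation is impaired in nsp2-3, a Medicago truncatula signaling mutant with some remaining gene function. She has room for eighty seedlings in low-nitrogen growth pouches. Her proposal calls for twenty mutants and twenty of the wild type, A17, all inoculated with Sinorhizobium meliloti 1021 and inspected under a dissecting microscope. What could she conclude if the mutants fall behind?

Her conclusion would hold only for that bacterial partner. With 1021, nsp2-3 lacks visible primordia (nodule precursors) on day 4 and has only primordia on day 10, when A17 bears young nodules. With Sinorhizobium medicae WSM419, this early lag disappears. A17 passes through the same stages on schedule with either strain, so a normal control cannot expose the difference.

The spare forty places should therefore go to WSM419. Inoculate five-day-old seedlings of each genotype with one strain or the other, at an optical density (OD600) of 0.1. Four and ten days later, record the stage reached and count primordia and nodules. Always measure the mutant against wild type given the same strain.

Keep the plants until at least day 18. By then the mutant has undeveloped nodules with 1021, showing a delay rather than a block. With WSM419, its nodules are short and mostly white instead of nitrogen-fixing pink, so a punctual start does not mean normal development. Report both time courses, and describe any gap that changes between them as strain-dependent.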